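Anyone used to flat cultures would expect a morpholino, a synthetic molecule that alters RNA splicing, to peak within days. In mature lab-grown retina its effect can build for weeks, possibly in part because entry is slow, so an early test rejects a useful reagent. A timetable borrowed from a quick system makes delay resemble failure.

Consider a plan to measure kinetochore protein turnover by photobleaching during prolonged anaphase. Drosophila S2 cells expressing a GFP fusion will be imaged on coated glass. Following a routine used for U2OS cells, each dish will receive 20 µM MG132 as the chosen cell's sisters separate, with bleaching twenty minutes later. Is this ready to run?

It is another timetable moved between systems, and a slower responder will miss its deadline. U2OS corresponds to the flat culture and S2 to the retina. The S2 cell will exit mitosis before inhibition takes hold, probably because uptake is slow, and MG132 will appear useless. Unlike the retina, it cannot simply be measured later, because its anaphase will be over.

The plan therefore needs changing. Dosing at onset suits U2OS, but S2 cells need the drug about 30–60 minutes beforehand. Since onset cannot be predicted that far ahead, mark many metaphase cells, add 20 µM MG132, and follow them all for at least an hour. Confirm this approximate window in the first session, and bleach cells that separate within it and keep their chromatids condensed.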